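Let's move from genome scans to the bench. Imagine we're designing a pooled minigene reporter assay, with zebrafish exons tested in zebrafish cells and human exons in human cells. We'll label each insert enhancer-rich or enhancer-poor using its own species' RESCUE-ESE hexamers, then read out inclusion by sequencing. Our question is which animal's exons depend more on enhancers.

A quick analysis could credit the animals with a difference that comes from our labels. The zebrafish hexamers, mostly high in C and low in A, favour amino acids that zebrafish exon edges avoid, even though those edges look mammalian. So before ordering inserts, inspect each list's bases and ask whether the amino acids it favours become commoner towards boundaries. Where they don't, label the inserts twice, with the native list and with a common one, trying the human hexamers first. If the species contrast depends on the labelling, report both answers and leave it open.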